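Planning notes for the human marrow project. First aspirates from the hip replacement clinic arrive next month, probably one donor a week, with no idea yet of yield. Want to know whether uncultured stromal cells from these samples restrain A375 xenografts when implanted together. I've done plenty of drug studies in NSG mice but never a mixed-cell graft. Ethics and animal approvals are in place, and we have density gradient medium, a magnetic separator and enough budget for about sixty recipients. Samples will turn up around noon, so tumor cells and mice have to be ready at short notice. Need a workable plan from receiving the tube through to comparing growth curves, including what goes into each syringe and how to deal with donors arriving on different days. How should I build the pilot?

I'll treat each donor as a separate experiment with same-day controls, fixing the cell numbers per mouse and testing more than one ratio, since stroma can restrain or promote growth depending on dose.

1. I'll use the first aspirate to measure yield and rehearse, and six mice to confirm that 200,000 A375 cells take reliably. Staggered, low-passage flasks and acclimatized, same-sex NSG mice aged 6 to 10 weeks will cover short notice.
2. Marrow will arrive heparinized at room temperature. I'll dilute it, filter at 70 µm and spin over gradient medium at 400 g for 30 minutes, brake off.
3. I'll deplete both CD45 and CD235a, because erythroid cells otherwise dominate, then count viable cells and check CD271 and CD73 by flow. A small colony assay will confirm stromal activity. I may recover only tens of thousands of stromal cells.
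4. Each of six donors gets nine mice, randomized three per group to tumor alone, tumor plus 2,000 stromal cells (1:100 stroma to tumor), or tumor plus 20,000 (1:10). If the rehearsal yield is generous, I'll use 1:10 and 1:1 throughout instead. Either way, 1:10 is the main comparison, because suppression by fresh mouse marrow stroma can fade at equal numbers and above. That varies between labs and may not hold for human cells, so check it against the second ratio. A poor sample means dropping that second ratio, and surplus gets frozen, so yield never sets the dose.
5. Every syringe delivers 200,000 A375 cells, with or without stroma, in 100 µL of 1:1 PBS and growth factor reduced Matrigel from one lot. I'll harvest tumor cells last, prepare 30% extra, keep everything on ice and inject one flank subcutaneously within an hour, alternating groups.
6. I'll take blinded caliper readings three times weekly to the approved endpoint, calculating volume as length × width²/2. Curves will be aligned by implantation day and compared as log volumes in a mixed model accounting for donor and mouse, with latency reported separately.

If yields cannot support 1:10, I'll ask for femoral head bone to digest with collagenase, which keeps the cells uncultured.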